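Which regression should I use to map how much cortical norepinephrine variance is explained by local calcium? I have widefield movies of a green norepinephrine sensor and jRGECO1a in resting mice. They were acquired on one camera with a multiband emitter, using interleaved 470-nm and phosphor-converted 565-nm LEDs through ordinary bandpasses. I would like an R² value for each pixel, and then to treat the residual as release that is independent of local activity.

A lagged linear regression is a reasonable start, but your predictor may already contain some of your outcome. Phosphor-converted 565-nm sources give off violet light near 425 nm, which ordinary bandpasses do not always stop. It excites the green sensor, and your emitter admits that fluorescence into the calcium movie. Shared sensor and hemodynamic fluctuations could then raise R² and distort the residual.

Before fitting, put a 450-nm longpass in the 565-nm beam and compare a mouse expressing just the norepinephrine sensor with and without it. If the 565-nm signal falls further than the filter's usual loss explains, reacquire the affected movies with it fitted. The effect's size is unsettled, partly because many sensors respond weakly to ligand under violet light.

With clean red data, address jRGECO1a's direct excitation by blue light. Measure C as the blank-subtracted slope of F470 against F565 for purified red protein at your settings. If the contribution matters, use F470 − C × F565 before normalizing. Never choose C to abolish the correlation, since real coupling is what you want to map.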